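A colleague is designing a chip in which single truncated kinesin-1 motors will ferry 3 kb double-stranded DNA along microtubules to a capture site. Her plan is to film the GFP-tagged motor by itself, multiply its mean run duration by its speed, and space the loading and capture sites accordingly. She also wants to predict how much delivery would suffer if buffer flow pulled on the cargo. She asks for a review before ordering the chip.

Each run duration comes from watching a motor land and vanish, and cargo can change that interval. Freely trailing 3 kb DNA makes at least one truncated kinesin-1 run roughly 1.5 times as long, though that figure is imprecise. Her plan could therefore underestimate the shuttle's reach.

She should label the DNA with Cy5 and fit runs with and without it in the same movies, using one minimum duration. Unless the means match, any effect of pulling should be stated against each. The order should wait until she can set the spacing from the DNA-carrying motors' own duration and speed.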